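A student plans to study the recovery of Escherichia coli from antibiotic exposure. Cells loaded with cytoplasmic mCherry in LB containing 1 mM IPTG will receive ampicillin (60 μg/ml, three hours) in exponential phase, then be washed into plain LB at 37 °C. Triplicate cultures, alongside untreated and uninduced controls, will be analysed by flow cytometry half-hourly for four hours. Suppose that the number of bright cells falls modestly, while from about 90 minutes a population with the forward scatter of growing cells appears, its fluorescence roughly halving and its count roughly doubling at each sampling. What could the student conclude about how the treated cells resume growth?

Once IPTG is removed, stable mCherry is lost mainly by sharing between daughter cells, so fluorescence records division history. One concern is that dim events might instead be damaged cells leaking protein. Leakage, however, would not make their count double as their fluorescence halves, or give them the scatter of growing cells. Residual mCherry synthesis or maturation could delay dilution, but the regular halving shows that any such effect is small by this stage.

A more relevant limit is that brightness does not establish viability. The bright population may include dormant cells and intact dead ones, and its modest decline could reflect lysis as well as awakening. This prevents equating that decline with the number of survivors, but does not affect the evidence for regrowth.

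The student could conclude that recovery is heterogeneous. A subset of the treated cells resumes division and soon multiplies with a doubling time of roughly 30 minutes, close to normal growth in LB, while most bright cells remain undivided over the four hours. Growth has restarted by about 90 minutes, possibly earlier, since a few dividing cells would initially escape detection. Whether the remaining bright cells can recover later would require sorting and plating.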